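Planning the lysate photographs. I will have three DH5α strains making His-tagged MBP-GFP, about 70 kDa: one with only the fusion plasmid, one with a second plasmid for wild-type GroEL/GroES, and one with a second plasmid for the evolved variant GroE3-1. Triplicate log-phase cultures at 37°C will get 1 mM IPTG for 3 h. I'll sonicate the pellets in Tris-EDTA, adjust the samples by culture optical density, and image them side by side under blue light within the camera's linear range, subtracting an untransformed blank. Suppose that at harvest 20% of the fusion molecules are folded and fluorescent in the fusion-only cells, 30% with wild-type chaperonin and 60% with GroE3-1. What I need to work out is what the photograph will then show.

The camera counts fluorescent molecules, so each tube's signal is the folded fraction multiplied by the total fusion made per unit of optical density, less anything lost on the way.

Starting in the culture, the main uncertainty is that total. A second plasmid and chaperonin overproduction can reduce fusion synthesis, while better folding can spare some from proteolysis. To erase its lead, the GroE3-1 strain would have to accumulate only half as much fusion as the wild-type chaperonin strain, or a third as much as the fusion-only strain. The first is unlikely, since the two chaperonin strains carry similar burdens. The wild-type chaperonin's lead is more fragile, because a one-third fall in fusion would cancel it.

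After harvest, could the fractions drift? Folded GFP tolerates cold sonication and Tris-EDTA near pH 8, and it keeps fluorescing even if clipped from MBP. In the other direction, dilution and magnesium chelation largely stop ATP-driven chaperonin folding, and aggregates will not appreciably refold. Some already folded molecules may finish forming their chromophore, but with prompt, matched handling this is unlikely to close a twofold or threefold gap.

Finally, some material could be left behind. Unbroken cells and inclusion bodies stay in a whole lysate, while a clearing spin would remove mostly dark, misfolded protein. With comparable sonication, either way retains most of the fluorescence, and your blank accounts for ordinary cellular background.

Expect all three to glow green, with fusion-only dimmest, wild-type chaperonin modestly brighter and GroE3-1 clearly brightest. The blank-subtracted intensities should be roughly 1 : 1.5 : 3 if fusion accumulation is similar, although the first step may look subtle by eye. Use equal volumes in matching tubes, and run an anti-His blot of the whole lysates if you want to convert brightness into relative folding efficiency.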